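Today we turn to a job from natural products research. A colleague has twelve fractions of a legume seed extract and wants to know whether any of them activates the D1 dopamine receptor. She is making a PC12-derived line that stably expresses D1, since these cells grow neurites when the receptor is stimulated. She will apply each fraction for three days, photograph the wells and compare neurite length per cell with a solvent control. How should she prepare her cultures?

Above all, she must keep the cells from stimulating themselves, first by blocking the receptor and then by depleting its ligand. Remember that PC12 cells store and release dopamine. Give them D1 and they sprout unprompted, even after stable selection. Her solvent wells would fill with neurites, and an active fraction could pass unnoticed.

So she grows and plates them in 10 µM haloperidol, ideally from transduction onward. You know it as a D2 antagonist, but at this dose it covers D1 too. A day after plating, she rinses it away thoroughly, since any residue would oppose her fractions.

Can she stop there? No, because the sprouting would resume. Every assay well, solvent included, now gets 10 µM reserpine for the full three days to stop vesicles from loading dopamine. A fraction's effect is its neurite length per cell minus that of the reserpine solvent wells.

She should also confirm that 10 µM SKF81297, a known agonist, brings neurites back under reserpine. These doses come from one engineered line, so hers may need adjustment.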